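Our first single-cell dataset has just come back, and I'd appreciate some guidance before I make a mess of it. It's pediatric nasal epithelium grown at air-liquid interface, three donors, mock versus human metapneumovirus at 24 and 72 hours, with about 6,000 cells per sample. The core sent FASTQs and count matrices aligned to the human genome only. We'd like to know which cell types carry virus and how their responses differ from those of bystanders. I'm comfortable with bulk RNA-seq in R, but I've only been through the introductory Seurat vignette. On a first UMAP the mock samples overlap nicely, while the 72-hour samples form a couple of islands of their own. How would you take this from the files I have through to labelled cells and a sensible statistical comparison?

Start by realigning, because your current matrices contain no viral counts.

1. Ask the core to rerun every sample against human plus your HMPV strain, including any reporter.
2. Remove ambient RNA with SoupX and doublets with scDblFinder, sample by sample. Filter gently, since infected cells can look low quality.
3. Normalize and cluster in Seurat, excluding viral genes from the variable features. Use Harmony if needed for labelling, keeping unintegrated counts for testing.
4. Label basal (KRT5, TP63), secretory (SCGB1A1), goblet (MUC5AC), ciliated (FOXJ1), deuterosomal (DEUP1) and ionocyte (FOXI1) cells. The 72-hour islands probably reflect infection or interferon, so check viral counts, ISG15, mitochondrial fraction and donor mix. Use several markers there, as infection can suppress them.
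5. Call cells infected when their raw viral counts clearly exceed the background estimated from that sample's empty droplets. Mocks alone underestimate this. Leave borderline cells unassigned and check that conclusions survive different cutoffs.
6. Sum host counts by donor, time, cell type and status (mock, bystander or infected), requiring about 20 cells per group. From here it's bulk analysis: run edgeR with ~ donor + status within each cell type and time, merging related types if cells are scarce.

Infected versus bystander shows effects associated with carrying virus, while bystander versus mock shows paracrine responses. Plot percent infected per cell type for each donor, since your n is three.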